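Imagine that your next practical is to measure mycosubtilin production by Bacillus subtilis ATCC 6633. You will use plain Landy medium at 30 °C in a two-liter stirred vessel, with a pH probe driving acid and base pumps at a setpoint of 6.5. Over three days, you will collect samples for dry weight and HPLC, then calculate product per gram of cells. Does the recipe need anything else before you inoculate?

Some of you will want to add MOPS, so let's recall where that advice belongs. In a shake flask, we rely on a buffer to limit drift, and the choice matters enormously. Start this organism in Landy flasks at pH 6.5 with 100 mM MES, and you get something like a sixth of the mycosubtilin you would get with 100 mM MOPS. The MES reagent hampers production even at a fixed pH.

Now look at our vessel. There is no MES in the recipe, and the pumps already take care of pH. When the culture turns acidic, the controller adds base, and when it turns alkaline, the controller adds acid. We have no inhibitory buffer to replace and no job for MOPS to do.

This setup hasn't been shown to outyield buffered flasks, but it works, and it suits your measurement. So calibrate the probe, connect 3 M potassium hydroxide and 3 M sulfuric acid, set the controller to 6.5, and inoculate the medium as it stands.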